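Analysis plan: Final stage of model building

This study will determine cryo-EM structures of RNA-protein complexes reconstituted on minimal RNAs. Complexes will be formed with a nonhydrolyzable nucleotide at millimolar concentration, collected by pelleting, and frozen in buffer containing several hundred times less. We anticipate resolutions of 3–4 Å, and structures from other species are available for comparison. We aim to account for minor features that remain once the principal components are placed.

Fit the added nucleotide first wherever isolated, nucleotide-sized density occupies a site that the minimal RNA leaves vacant. Such sites may retain it from assembly, so relying on final buffers and homologs risks mistaking reagent for a flexible domain. We will require plausible stacking and phosphate contacts, and compare other additives by half-map validation. Domain-sized or chain-linked features will be tested as protein or RNA first. Because evidence for retention is sparse, we will check by omitting the nucleotide. Supported fits will be reported as probable reconstitution artifacts, with assembly concentrations and without mechanistic interpretation.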